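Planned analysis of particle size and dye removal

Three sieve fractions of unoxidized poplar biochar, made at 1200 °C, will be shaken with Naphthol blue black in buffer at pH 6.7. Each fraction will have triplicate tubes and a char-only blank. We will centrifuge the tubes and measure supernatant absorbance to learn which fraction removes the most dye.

This char receives no oxidizing treatment. Brown solutions and displaced dye bands, which can make absorbance misrepresent uptake, are a concern after concentrated nitric acid or severe nitric/sulfuric oxidation. Untreated poplar char made at this temperature gives usable supernatant readings at pH 6.7, so the standard analysis applies.

We will subtract each fraction's blank, obtain the final concentration from standards in buffer, and calculate percent adsorption as 100 × (initial − final)/initial. The three fractions will be ranked by their mean percentages.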